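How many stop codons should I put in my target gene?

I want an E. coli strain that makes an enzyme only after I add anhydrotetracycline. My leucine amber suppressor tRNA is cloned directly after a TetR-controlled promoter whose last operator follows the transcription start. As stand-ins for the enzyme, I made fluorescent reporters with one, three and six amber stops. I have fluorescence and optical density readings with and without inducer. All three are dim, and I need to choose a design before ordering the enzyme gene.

Check the suppressor cassette before choosing a number. Your operator is transcribed onto the tRNA's 5′ end, and such an extension can eliminate activity even though RNase P removes natural leaders. An inactive suppressor makes every variant look tightly repressed, so these readings cannot yet guide your order.

1. Leave the operators where repression requires them, and insert a self-cleaving hammerhead ribozyme after the transcribed one. The ribozyme tolerates upstream RNA.
2. Attach the mature tRNA without a spacer or scar, so that cleavage occurs immediately before its first nucleotide. Design the ribozyme's 5′ arm to pair with the first several tRNA bases.
3. Add a processable 3′ trailer and a terminator.
4. Measure the old and new cassettes, induced and uninduced. Include a constitutive suppressor to verify the reporter and a catalytically dead ribozyme to see whether recovery depends on cleavage.
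5. Once suppression works, put the reporter under TetR too, because regulating the tRNA alone can give a weak switch. Place the stops at leucine codons and include a stop-free control.
6. Using fluorescence per optical density, calculate leak reduction as uninduced control divided by uninduced variant. Calculate retention as induced variant divided by induced control.
7. Order the gene with the fewest stops that satisfy your leak limit. If uninduced readings match reporter-free cells, you need a more sensitive assay to rank them.

With release factor 1 present, start at one to three amber stops, expecting severalfold less leak and roughly half the signal. Without it, even a dozen may lower leak only modestly, though at little cost to output.

These estimates and the repair itself rest on limited evidence from a different promoter, so do not skip step 4. Substituting a native tRNA leader for the ribozyme has not been tested.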